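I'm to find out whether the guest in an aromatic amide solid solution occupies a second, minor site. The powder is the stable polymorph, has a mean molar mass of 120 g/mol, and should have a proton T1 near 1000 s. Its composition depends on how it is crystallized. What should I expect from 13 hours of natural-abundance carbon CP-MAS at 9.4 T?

I'm looking for a small signal in something that resets very slowly. Any averaging experiment like that spends nearly all its time waiting, and its sensitivity falls as the square root of the recovery time. Here the protons set the wait, at about 1300 s, so I get 36 scans. I should expect host peaks and little else, and could wrongly report that there is no second site.

A paramagnetic additive would speed recovery, but crystallizing it in could change the composition. Fortunately, no solvent is needed. Vigorous dry milling with copper(II) chloride can bring this kind of solid's T1 to about 1 s with the polymorph intact, probably because spin diffusion links interior protons to the copper. That offers roughly thirty times the signal-to-noise.

I'll reserve some powder, then mill 100 mg with 1.8 mg of anhydrous CuCl2 (1.6 mol%) at 30 Hz for 30 minutes, comparing diffraction patterns before and after. Any minor site will need independent confirmation, since milling might alter occupancies. If the pattern holds, I'll remeasure T1 and acquire with a delay 1.3 times that value.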